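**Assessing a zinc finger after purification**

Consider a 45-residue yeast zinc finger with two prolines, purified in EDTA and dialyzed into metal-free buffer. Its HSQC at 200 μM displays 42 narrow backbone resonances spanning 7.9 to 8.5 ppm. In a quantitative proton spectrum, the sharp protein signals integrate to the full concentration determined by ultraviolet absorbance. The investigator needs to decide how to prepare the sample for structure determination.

Poor dispersion is conventionally read as unfolding, an inference that fails when aggregates conceal folded protein and only tails or an unfolded minority are detected. Dilution and CHAPS help to expose such cases. In this sample, however, all 42 expected resonances are present, and the sharp signals account for all the material. No substantial invisible population exists, so the conventional reading applies. Supply the missing cofactor by adding a slight excess of zinc near neutral pH, keeping the cysteines reduced, and repeat the HSQC to check that the peaks spread out.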